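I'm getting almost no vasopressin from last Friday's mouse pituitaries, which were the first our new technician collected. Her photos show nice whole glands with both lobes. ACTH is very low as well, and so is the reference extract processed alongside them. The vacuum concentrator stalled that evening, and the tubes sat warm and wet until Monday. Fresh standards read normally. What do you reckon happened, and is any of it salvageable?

The peptides almost certainly degraded during the warm, wet weekend. The reference extract failed too, which points to shared processing, and normal fresh standards clear the assay. The photos show both lobes, so there's no reason to blame your technician's dissection.

Those tubes are unlikely to give usable numbers. Losses will vary between tubes, so don't scale them up using the reference. I'd proceed in this order:

1. Look for anything that never entered the concentrator, such as reserved homogenate, supernatant or frozen tissue. That is your real chance of salvage. Re-extracting pellets may yield some peptide, but not reliable gland content.
2. Run a fresh reference aliquot through the full procedure, alongside one diluted directly into assay buffer. If both read normally, the stall explains it. If only the processed one is low, check the extraction reagents and drying step before collecting more glands.
3. Reconstitute one or two affected tubes thoroughly and assay serial dilutions with a spike. Poor spike recovery or rising dilution-corrected values would suggest interference from leftover acid or solvent, which cleanup might fix. Otherwise, write off the batch.

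For the repeat, freeze half of each extract at minus 80 °C before drying, and only start a run that someone can see finish. If it stalls, cap and freeze the tubes straight away.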